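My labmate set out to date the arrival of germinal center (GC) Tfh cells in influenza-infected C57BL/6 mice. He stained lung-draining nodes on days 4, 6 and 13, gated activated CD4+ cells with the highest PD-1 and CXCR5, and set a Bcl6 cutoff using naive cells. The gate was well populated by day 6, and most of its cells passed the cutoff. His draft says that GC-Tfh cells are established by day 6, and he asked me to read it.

Day 6 comes before influenza normally produces GCs. High-gate cells at that point easily pass a naive cutoff, yet their Bcl6 merely matches that of intermediate PD-1+ CXCR5+ cells. The same gate becomes much brighter once GCs mature.

He should replot mean Bcl6 intensity for both gates, subtracting the naive signal, and look for GC B cells and GL7+ IgD-negative areas on each day. Onset is the first sample with GCs and Bcl6 distinctly above intermediate. Published results vary, so he should test this by comparing his own days 6 and 13.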